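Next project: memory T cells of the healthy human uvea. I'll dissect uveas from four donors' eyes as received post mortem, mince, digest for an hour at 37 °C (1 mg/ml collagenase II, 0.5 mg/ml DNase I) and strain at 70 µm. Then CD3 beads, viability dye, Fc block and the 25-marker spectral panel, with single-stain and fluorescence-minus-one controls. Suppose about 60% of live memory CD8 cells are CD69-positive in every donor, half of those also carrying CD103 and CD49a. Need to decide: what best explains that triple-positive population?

Collagenase digestion releases cells from both the stroma and the vessels, and CD3 beads collect T cells from either source. The choroid is very vascular and these eyes are not perfused, so could trapped blood account for the population?

To do so, blood would have to supply cells with this phenotype. Triple-positive cells make up about 30% of the memory CD8 cells here, whereas in blood they are rare, roughly 1% or less. Blood carryover would therefore dilute them. Post-mortem stress or warm digestion might raise CD69 somewhat, but an hour at 37 °C is far too short to induce both CD103 and CD49a on that scale.

The best explanation is a population of tissue-resident memory CD8 T cells in the healthy uvea. CD69 opposes S1PR1-mediated exit, CD103 binds E-cadherin, and CD49a binds collagen IV, all of which favour retention. Finding the combination in all four donors supports its being a normal feature of the tissue. I'll report these cells as having a tissue-resident memory phenotype.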